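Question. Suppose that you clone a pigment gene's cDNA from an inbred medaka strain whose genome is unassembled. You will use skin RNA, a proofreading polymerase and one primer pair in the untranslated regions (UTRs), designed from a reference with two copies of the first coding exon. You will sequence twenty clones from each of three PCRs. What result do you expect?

Model answer. A single copying step separates a possible mixture from the tally. Such steps recover some sequences better than others, and repetition reproduces the distortion. Bacterial genomes of extreme GC content can similarly lose whole gene clusters in assemblies built from short reads, despite deep coverage, possibly through library bias or collapsed repeats.

Here, both first exons might splice onto the same downstream exons. I expect the three PCRs to agree, but their favourite could be a scarce transcript that amplifies easily, leaving the commoner one unreported.

In inbred plants, duplicated first exons with different 5′ UTRs can let the primer determine the majority clone. In fish this is a suspicion to test. From the outset, I would use two non-overlapping forward primers, one near the start codon and one farther upstream, separately with a common reverse primer. I would tally about twelve clones from each, and trace any disagreement to copies by sequencing the genomic locus before choosing a sequence.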